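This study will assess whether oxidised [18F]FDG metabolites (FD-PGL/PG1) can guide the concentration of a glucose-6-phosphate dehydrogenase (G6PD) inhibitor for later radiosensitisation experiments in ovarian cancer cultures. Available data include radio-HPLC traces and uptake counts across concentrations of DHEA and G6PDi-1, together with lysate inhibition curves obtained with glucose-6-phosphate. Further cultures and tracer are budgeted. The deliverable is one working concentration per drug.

**Rationale.** Conventionally, one would select the concentration that halves the product, but an effective inhibitor may never lower this one. Both drugs can increase FD-PGL/PG1, and uptake may double or more. Potency against glucose-6-phosphate oxidation gives no assurance about the direction of the tracer response, so chasing a decrease could lead to excessive dosing.

**Primary analysis.** We will first establish the signal's source through separate knockdowns of G6PD and hexose-6-phosphate dehydrogenase (H6PD), compared with non-targeting controls. Both proteins will be immunoblotted to fix the timing, nominally 72 hours. We anticipate marked loss of product with G6PD depletion and little with H6PD depletion. Attribution requires a decrease, and concordant drug responses will not substitute for it.

**Substrate comparison.** Lysates will receive 0.6 mM NADP+ and 30 mM glucose-6-phosphate or FDG-6-phosphate. Rates at 340 nm will be compared with and without each drug.

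**Cell measurements.** Drugs or vehicle will precede tracer by one hour. All cultures will undergo one hour of labelling in 1 g/L glucose, followed by extraction in cold 3:1 methanol and buffered saline. Strong anion-exchange radio-HPLC will use a phosphate gradient and enzyme-generated standards.

**Quantification.** Peaks below five times background will be excluded. Each remaining area will be divided by their total, then multiplied by uptake per cell to estimate its amount. The lactone, which hydrolyses readily, will be summed with the acid. A concurrent FDG-1-phosphate increase will be flagged as suggesting wider metabolic effects.

**Decision rule.** FD-PGL/PG1 will inform dosing only if it falls with G6PD knockdown and responds reproducibly to the drug concerned. Increases will be scored neither as failed inhibition nor as greater native glucose flux. Final concentrations will require independent evidence that native glucose oxidation through this pathway is inhibited in cells.

**Limitations.** Prior evidence is slight and inconsistent across laboratories. The analyst must verify the direction for every drug and line.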